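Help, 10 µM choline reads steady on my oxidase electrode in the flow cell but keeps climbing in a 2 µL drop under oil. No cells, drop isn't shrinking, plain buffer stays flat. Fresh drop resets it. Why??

Your sensor is most likely detecting its own accumulated hydrogen peroxide. Choline oxidase makes up to two peroxides per choline, and the electrode captures only part of that. Flow sweeps the rest away, but in 2 µL it builds up and diffuses back. These electrodes are often much more sensitive to peroxide than to choline, so the current can climb even as choline is consumed. That also explains why buffer stays flat and a fresh drop resets it.

To confirm it and get a usable measurement, I'd do the following.

1. Run 10 µM choline with and without catalase at about 500 U/mL, in azide-free buffer. Catalase destroys the escaped peroxide, so the climb should shrink or vanish. Run a catalase-only blank too.
2. If that works, include catalase in samples and standards, and calibrate in drops of the same volume. Both catalase and the loss of flow can change sensitivity, so the flow cell calibration won't transfer.
3. If you can't use catalase, read at a fixed early time after placing each drop, or use a larger one. Going to 20 µL should slow the buildup roughly tenfold. A smaller enzyme patch also helps.

Enzyme leaching from the coating could add to this by making peroxide throughout the drop. To check, leave a drop of plain buffer on the sensor for your usual recording time, remove it, add choline and follow peroxide with an enzyme-free electrode or Amplex Red. Continuing production means enzyme has escaped, so soak and rinse the sensor well, and improve the crosslinking if it persists.

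Once the climb is gone, you may see a slow decline, because the drop holds only 20 pmol of choline and the sensor consumes it. Each nanoamp represents at least 0.15 pmol per minute, and more when peroxide escapes. Keep recordings short and, when you add cells, run matched cell-free drops so that this loss isn't mistaken for uptake.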